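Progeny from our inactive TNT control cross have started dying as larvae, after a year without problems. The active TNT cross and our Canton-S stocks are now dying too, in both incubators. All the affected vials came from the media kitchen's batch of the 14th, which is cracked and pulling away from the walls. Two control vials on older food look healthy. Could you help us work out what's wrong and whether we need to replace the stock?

The food from the 14th is almost certainly the problem, and you probably don't need to replace the stock. Canton-S is dying too, which argues against the transgenes, both incubators are affected, and the vials on older food are healthy. Cracking and shrinking mean that the food has dried out, which readily kills young larvae.

The causes I'd consider, in order, are these:

- The batch lost water through overcooking, prolonged drying or uncovered storage. Fresh food, stored bagged at 4°C, should fix it.
- There was a recipe error, such as too little water or too much agar or preservative. Ask the kitchen to check its log, remake the batch and warn other users.
- Low incubator humidity is making things worse. This is less likely, but if unused vials look fine and only crack once incubated, add a water tray and aim for about 60%.

Today, set that batch aside and move adults from every affected stock and cross onto good food with a little yeast paste. Do irreplaceable stocks first, and keep the two healthy vials as backups. Where no adults remain, move larvae with a wet brush, or float them out in 20% sucrose and rinse them. If you have no good food, borrow some or use instant medium.

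To confirm the cause, put about 30 Canton-S embryos or first instars into each of three vials of good food, suspect food and suspect food rehydrated with a little water, all on one shelf. You should know within three or four days. Rescue by water points to drying, while survival only on good food suggests a recipe error. If larvae also die on good food, check for mites or slimy bacterial growth, and restart from bleached embryos or a backup copy.

Don't collect data from survivors of this batch, even healthy-looking ones, because poor feeding alters growth and developmental timing. Set up those crosses again together on fresh food.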